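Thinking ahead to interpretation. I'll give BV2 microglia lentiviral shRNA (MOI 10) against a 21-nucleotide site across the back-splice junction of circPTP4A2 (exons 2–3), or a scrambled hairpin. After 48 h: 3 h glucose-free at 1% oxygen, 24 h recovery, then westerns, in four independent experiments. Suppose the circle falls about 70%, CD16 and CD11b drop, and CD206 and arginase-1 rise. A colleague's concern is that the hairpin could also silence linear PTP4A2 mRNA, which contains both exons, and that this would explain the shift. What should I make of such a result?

Let's draw both RNAs. In the circle, the end of exon 3 joins the start of exon 2, creating our 21-nucleotide target. In the linear message, those two halves lie apart, beside different neighbours. With a reasonably centred site, the guide finds only about 10 or 11 consecutive matches at either place, whereas efficient Argonaute cleavage needs pairing from the seed through the centre and several bases beyond. For your colleague's explanation to work, the site would have to be very lopsided, or the neighbouring exon would have to resemble the missing half. Neither is likely, and an alignment will show us. Seed pairing alone could repress the message slightly, but hardly comparably to the circle's 70% loss.

Now we ask what the scrambled comparison cancels. Microglia respond to lentivirus, and at 48 hours that response may linger. However, both arms receive the same MOI, hairpin backbone and deprivation, so with comparably prepared stocks it should largely cancel. We would need a substantial, consistent difference between stocks to produce this shift.

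What doesn't cancel is the seed sequence, since each hairpin has its own incidental targets. Those effects are usually modest per gene, so moving two markers down and two up would probably require hitting an upstream regulator. That is possible with any single hairpin, and repeating the experiment won't remove it, but nothing here favours it over the target we know has fallen.

We would read the result as evidence that lowering circPTP4A2 shifts BV2 cells towards an anti-inflammatory marker profile after oxygen and glucose deprivation. Silencing of linear PTP4A2 is an unlikely explanation, and qPCR on the same RNA, using primers outside exons 2 and 3, should show it essentially unchanged. A second junction hairpin with a shifted seed would firm up the attribution to the circle.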